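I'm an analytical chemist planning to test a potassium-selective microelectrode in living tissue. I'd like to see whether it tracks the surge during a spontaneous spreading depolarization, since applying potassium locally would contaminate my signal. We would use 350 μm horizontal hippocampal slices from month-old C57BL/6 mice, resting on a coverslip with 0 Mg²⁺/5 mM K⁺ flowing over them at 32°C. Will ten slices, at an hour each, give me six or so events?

On a coverslip, expect only about two. Solution reaches just the top of the slice, and roughly one mouse slice in five then develops spreading depolarization within an hour. With solution flowing underneath as well, roughly four in five do, possibly because they get more oxygen. Keep your mice, because young male Sprague–Dawley rats give seizure-like bursts but few if any of these events even with two-sided perfusion. Replace the coverslip bath with a dual-flow chamber, confirm each event with a DC electrode, and plan on about eight from your ten slices.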